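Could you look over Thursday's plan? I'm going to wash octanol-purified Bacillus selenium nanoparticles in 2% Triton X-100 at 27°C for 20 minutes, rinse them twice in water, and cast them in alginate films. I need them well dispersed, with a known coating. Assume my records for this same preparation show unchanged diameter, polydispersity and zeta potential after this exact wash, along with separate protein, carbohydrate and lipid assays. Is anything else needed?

Your plan is fine. On bacterial selenium particles, 2% Triton can cause more aggregation than boiling 10% SDS despite removing less cap. SDS itself gives anything from no significant size change to stepwise growth with cap loss, even for one strain, and nobody knows why. Results differ between labs, so an untested wash calls for measuring aggregation and cap composition separately.

Your records already supply both for this preparation and this wash, and the particles stay dispersed. Wash them, rinse twice and cast your films on Thursday.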